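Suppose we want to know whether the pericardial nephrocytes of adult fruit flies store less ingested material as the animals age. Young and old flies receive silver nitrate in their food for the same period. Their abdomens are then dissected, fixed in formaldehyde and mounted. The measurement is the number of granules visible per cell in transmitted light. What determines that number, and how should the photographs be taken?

A granule is counted only if it absorbs enough light to stand out. The count therefore equals the number present multiplied by the fraction detectable.

That fraction depends on colour. Silver inclusions can be yellowish and easily missed, but ultraviolet light turns them permanently brown, probably by forming metallic silver. Counts thus reflect both storage and light history. Darkness would preserve the poor contrast, while casual DAPI viewing would improve it unevenly. To make the detectable fraction high and comparable, every cell needs the same deliberate exposure.

It follows that you should focus in brightfield, apply about 10 seconds of mercury-lamp light through the DAPI cube, and then take brightfield focus stacks. Hold the objective, attenuation, field diaphragm and camera settings constant, and expose each field once.

The evidence is qualitative and comes from fixed larval garland cells, so test adult tissue first. Photograph a spare before UV and after 5, 10, 20 and 40 seconds in total, choosing the time when darkening levels off. Check that exposed silver-free flies show no brown granules.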